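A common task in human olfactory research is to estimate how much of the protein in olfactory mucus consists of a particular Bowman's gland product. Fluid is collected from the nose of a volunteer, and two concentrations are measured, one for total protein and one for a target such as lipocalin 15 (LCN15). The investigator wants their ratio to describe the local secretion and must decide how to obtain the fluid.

Consider what enters the tube. Let it hold a mass O of olfactory mucus protein and a mass R of respiratory mucus protein in volume V. Let the target make up fractions a and b of those masses, with a much greater than b.

Total protein concentration is (O + R)/V, and target concentration is (aO + bR)/V. Their ratio is therefore

q = b + f(a − b), where f = O/(O + R).

Volume has cancelled, so added saline does no harm while the assays remain in range. Total yield has also dropped out. Collection affects q through f, the olfactory share of the protein.

A sponge guided into the cleft recovers abundant protein, but f is probably small because olfactory mucosa is patchy and deeply recessed. Saline can pool in those recesses when the head is inverted. A small head-down lavage is thus the default, and you can expect q for LCN15 to be roughly tenfold higher. This explanation is unproven, and plasma leakage or target retention in the sponge could also lower q.

The procedure follows from these relations.

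1. To favor a high f, position the person kneeling with forehead on the floor, put 1 mL of 37°C saline into one nostril, and wait one minute. A bigger or upright rinse may not preserve f.
2. Let the person stand, collect the outflow, freeze it at once in liquid nitrogen, and keep it at −80°C.
3. Measure q. For LCN15, begin with 2.5 µg/mL total protein in ELISA or about 2 µg per western lane, then refine by serial dilution.
4. Estimate b from a sponge left in the nostril for ten minutes.
5. Calculate enrichment, q/b, which approaches one as f approaches zero. If it is low, review posture first.
6. Allow for age when comparing people, because normalized LCN15 tends to decline with it.

Support is thin beyond LCN15, so for other targets compare q/b from both methods in opposite nostrils. Retain sponges for undiluted mucus or for people unable to hold the position.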